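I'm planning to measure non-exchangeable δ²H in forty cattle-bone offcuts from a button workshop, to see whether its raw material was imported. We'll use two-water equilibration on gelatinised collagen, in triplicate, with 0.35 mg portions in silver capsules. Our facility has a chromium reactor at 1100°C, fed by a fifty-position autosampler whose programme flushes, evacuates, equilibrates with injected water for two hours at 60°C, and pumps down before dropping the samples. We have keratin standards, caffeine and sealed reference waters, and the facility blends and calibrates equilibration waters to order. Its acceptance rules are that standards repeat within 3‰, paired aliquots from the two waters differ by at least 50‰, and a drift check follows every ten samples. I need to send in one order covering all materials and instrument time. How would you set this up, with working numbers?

The rule most likely to catch you out is the 50‰ difference, because only exchangeable hydrogen responds to the water. That is roughly a fifth of collagen's hydrogen at best, and after two hours at 60°C the effective fraction could be nearer a tenth, or lower in keratin, though laboratories' results on this reduction are mixed. Natural waters 300‰ apart might therefore separate your pairs by only 30‰, failing an otherwise sound run. I can't predict the fraction closely, but a 1,000‰ spread passes down to 5% exchange. It could also push collagen towards +150‰ or beyond, outside ordinary reference waters.

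The other worries are smaller. Nitrogen-rich samples can lose hydrogen as hydrogen cyanide, but hot chromium largely prevents that. Re-exchange with room moisture is unlikely because equilibration and drying happen inside the autosampler. Keratin need not exchange like collagen either, since two waters give each material its own exchangeable fraction.

Forty offcuts in triplicate with two waters make 240 capsules, using 2.1 mg of collagen per offcut. Each carousel receives one water, so thirty collagen capsules per load means eight runs. The other twenty positions hold two keratins in triplicate, six sealed waters, four caffeines (one initially and one after every ten samples), two blanks and two spaces for any further drift checks.

Order equilibration waters calibrated at about −100‰ and +900‰, say 10 mL each, and include an enriched sealed reference near +300‰ alongside two near −200‰ and 0‰, with sixteen of each. Add 500 silver capsules, 15 mg of each keratin and 20 mg of caffeine, and prepare 5 mg of collagen per offcut. Book eight instrument days, running each set of ten offcuts with the two waters on consecutive days.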